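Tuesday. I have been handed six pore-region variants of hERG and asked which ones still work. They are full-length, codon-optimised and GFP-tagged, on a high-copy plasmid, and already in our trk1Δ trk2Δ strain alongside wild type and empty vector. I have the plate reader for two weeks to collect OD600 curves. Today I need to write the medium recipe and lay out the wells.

Growth reports hERG activity only in a narrow potassium range, because the channel barely reduces what these cells need. If I used the customary 1 mM or less, all six would look dead whatever their function. I expect rescue at about 5–10 mM KCl, so I'll pencil in 7.5 mM. Other groups have had mixed success, though, so week one goes to titrating wild type against empty vector from 0 to 100 mM. I'll then test the variants just under the level where empty vector takes off, provided wild type reliably grows there.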